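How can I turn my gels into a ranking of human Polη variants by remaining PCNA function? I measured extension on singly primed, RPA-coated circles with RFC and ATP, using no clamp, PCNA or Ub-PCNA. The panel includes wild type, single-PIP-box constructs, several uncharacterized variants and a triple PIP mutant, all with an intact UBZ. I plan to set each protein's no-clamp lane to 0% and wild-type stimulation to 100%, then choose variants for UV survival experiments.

Change your zero first. A protein with no PIP function falls below its no-clamp lane with both PCNA and Ub-PCNA, apparently because the loaded ring blocks access to the primer end. An intact UBZ cannot supply stimulation without a PIP box. On your scale, a good triple mutant would look faulty, while a variant that just overcomes the obstruction would be labeled nonfunctional.

1. For each lane, calculate the proportion of primers extended beyond the same cutoff. Repeat any set whose no-clamp signal is too faint to show a reduction or is saturated.
2. Compare no-clamp values with a reference preparation, and flag catalytic defects separately.
3. Divide each clamp value by that protein's no-clamp value to obtain R.
4. Validate the anchors. Wild type should have R above one, and higher still with Ub-PCNA. The triple mutant should have normal basal activity and R below one with both. If it is flat, examine loading and saturation. If it is stimulated, suspect swapped tubes or another polymerase. Leaving out RFC tests whether the reduction requires loading.
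5. Separately for each clamp, calculate score = 100 × (R of variant − R of triple mutant)/(R of wild type − R of triple mutant). Use anchors from the same run, and report R too.
6. Check the known constructs. PIP1 or PIP3 alone should give marginal stimulation with PCNA and clearer stimulation with Ub-PCNA. PIP2 alone should give inhibition with PCNA and slight stimulation with Ub-PCNA.

The expected patterns have only thin, qualitative support and may shift with protein ratios. Replicate verified preparations under fixed conditions, and treat differences within that scatter as ties.

This score describes extension in your assay. It does not measure binding, since PIP2 binds PCNA well. Nor does it predict survival, since Polη with only PIP2 and the UBZ restores UV survival almost fully. Take variants from across the range into cells.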